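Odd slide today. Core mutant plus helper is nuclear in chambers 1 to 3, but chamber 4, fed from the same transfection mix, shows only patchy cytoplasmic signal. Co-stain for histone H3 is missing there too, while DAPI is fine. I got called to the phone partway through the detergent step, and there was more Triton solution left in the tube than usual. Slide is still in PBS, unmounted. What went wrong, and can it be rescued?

Chamber 4 almost certainly got little or no Triton, and it can very probably be rescued. DAPI enters fixed cells without detergent, whereas antibodies need it to reach the nucleus. Fixation alone leaves some membranes leaky, which explains the patchy cytoplasmic signal, and the leftover solution fits a skipped chamber. Losing H3 as well points to antibody access, so this says nothing about where the mutant really is.

Take a few quick images for the record, then give chamber 4 fresh 0.2% Triton X-100 in PBS for 10 to 15 minutes at room temperature. Wash three times, block for 30 minutes, and repeat both primaries at the usual dilutions, for an hour at room temperature or overnight at 4 °C. Wash, repeat the secondaries and refresh the DAPI. The primaries are essential, because they never reached the nuclear antigens the first time. Keep the slide dark and wet throughout, with the other chambers in PBS. If the chamber walls are already off, draw around the area with a hydrophobic pen, drying only the glass border.

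Check H3 before mounting. If it now stains nuclei evenly, access is restored, and core should be nuclear as in the other three. Some cytoplasmic signal from the first round may persist. If H3 is back but core remains cytoplasmic, compare cell density and expression level with the other chambers before believing the difference.

If H3 is still absent, try 0.5% Triton for 10 minutes and restain with freshly diluted antibodies. Failing that, mount the slide and rely on chambers 1 to 3, or repeat the transfection if chamber 4 was a condition of its own. Even a successful rescue is best kept out of intensity comparisons, since that chamber will have been stained twice.

Next time, putting 0.1% Triton in the blocking and antibody buffers gives some insurance against a missed chamber.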